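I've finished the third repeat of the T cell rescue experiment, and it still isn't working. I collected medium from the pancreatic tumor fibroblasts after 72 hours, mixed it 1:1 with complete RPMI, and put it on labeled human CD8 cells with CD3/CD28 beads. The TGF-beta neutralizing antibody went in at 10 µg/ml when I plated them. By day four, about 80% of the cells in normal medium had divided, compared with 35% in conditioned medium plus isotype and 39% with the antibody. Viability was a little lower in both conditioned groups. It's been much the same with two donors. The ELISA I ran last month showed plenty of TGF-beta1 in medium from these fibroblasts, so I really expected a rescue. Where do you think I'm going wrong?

My best bet is that TGF-beta isn't the main suppressor. Most TGF-beta1 ELISAs include acid activation and so measure total protein, while fibroblasts release it mostly latent, and serum contributes some too. Strong CD3/CD28 stimulation also tends to override its effect on proliferation.

With 72-hour medium and lower viability, I'd first suspect nutrient depletion or lactate and acid buildup. Check pH, glucose and lactate, then try a 24 to 48 hour collection with glucose and glutamine restored. Next comes another suppressor, particularly PGE2, which you can reduce by conditioning with about 10 µM indomethacin. Failed neutralization is less likely, but check that your clone covers all three isoforms, as 1D11 does, and preincubate it with the medium for an hour.

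One plate should separate these. Run 2 ng/ml active TGF-beta1 in fresh medium with and without antibody, conditioned medium with 5 to 10 µM SB431542 or vehicle, and conditioned medium exchanged into fresh RPMI on a 3 kDa filter. Include inhibitor in normal medium too.

Rescue by exchange points to depletion or a small molecule, while rescue by SB431542 points to inadequate neutralization. If neither helps, look for another protein or vesicles. Compare division index as well as percent divided, and if recombinant TGF-beta barely suppresses, test the antibody by phospho-SMAD2 at one hour.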